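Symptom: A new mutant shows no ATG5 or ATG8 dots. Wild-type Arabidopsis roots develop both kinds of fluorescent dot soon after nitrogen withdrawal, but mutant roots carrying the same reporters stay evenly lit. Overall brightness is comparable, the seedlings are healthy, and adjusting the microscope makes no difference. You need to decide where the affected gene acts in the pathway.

Possible causes: The proteins may be soluble, or they may be membrane-bound but too thinly distributed to form visible dots. Assuming the former can put the gene too early in the pathway.

Action: Fractionate fed and starved roots of both genotypes under your imaging conditions.

1. Homogenize in chilled sucrose buffer, omitting detergent. Remove debris twice at 1,600 × g for 15 minutes. Set lysate aside, then sediment membranes at 137,000 × g for 20 minutes.
2. Blot all three fractions for ATG12–ATG5 and ATG18. Verify that PIP2;7 sediments and UGPase stays soluble.
3. For starved pellets, calculate (mutant target/PIP2;7) ÷ (wild-type target/PIP2;7).
4. Assess lipidation about 30 minutes into starvation, before turnover lowers it. Use a 13% gel containing 6 M urea, with an atg5 null as the negative control.

Diagnosis: Lower pellet signals despite normal totals support defective recruitment or retention. Maintained or raised signals with less ATG8–PE suggest a later block, no later than lipidation. If ATG8–PE also persists, suspect assembly, since lipidation continues even without ATG13 or ATG9.

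Caution: Pellets mix many membranes. Use immunoelectron microscopy to test location.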